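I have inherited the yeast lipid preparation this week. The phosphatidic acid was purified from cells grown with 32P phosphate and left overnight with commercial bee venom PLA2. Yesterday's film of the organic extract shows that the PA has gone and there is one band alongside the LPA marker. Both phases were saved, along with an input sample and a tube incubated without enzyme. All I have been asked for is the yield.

I cannot write 100% from that film. The enzyme may carry phosphatase activity, turning LPA into unlabelled monoglyceride and sending its 32P into the water. I would still see one band.

I will count the input and both phases, using butanol to separate stray LPA from aqueous phosphate. Phosphate counts above the control, divided by input, give the fraction dephosphorylated. Recovered LPA counts divided by input give my yield. I will also look for monoglyceride on a primuline-stained neutral lipid plate, and call the extract crude until then.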